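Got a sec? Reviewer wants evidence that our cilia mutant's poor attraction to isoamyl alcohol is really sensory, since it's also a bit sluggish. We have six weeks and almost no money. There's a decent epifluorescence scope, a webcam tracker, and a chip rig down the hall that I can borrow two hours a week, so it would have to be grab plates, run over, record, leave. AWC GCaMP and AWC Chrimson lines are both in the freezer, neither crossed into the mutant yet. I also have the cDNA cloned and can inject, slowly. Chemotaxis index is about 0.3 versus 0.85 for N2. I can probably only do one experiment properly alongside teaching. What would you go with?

I'd do AWC-targeted rescue, scored by chemotaxis. Restoring attraction in worms that remain sluggish answers the reviewer directly, and needs neither a cross nor the borrowed rig.

Spend week one putting the cDNA behind the odr-3 promoter, which is strongest in AWC but also active in a few other sensory neurons, so word your claim accordingly. In weeks two and three, inject at about 10 to 20 ng/µl with a fluorescent marker, aiming for two or three lines. Avoid rol-6, since rolling spoils the assay.

Then compare N2, mutant and rescue lines at 1:100 isoamyl alcohol, with three plates each on three days. Score array carriers and their nonfluorescent siblings separately on the same plates for a built-in control, and measure speed on the webcam. Failed rescue would be inconclusive, since the gene may be needed earlier or elsewhere.

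Calcium imaging is better if the reviewer explicitly wants physiology, but a few rushed sessions leave little room for clogs or variable responses. Chrimson only shows that the downstream circuit can work. As cheap insurance, thaw and cross the GCaMP line now, and switch to imaging if you have no transmitting lines by the end of week three. If you image, give both genotypes matched time on food-free plates before your slot, since even wild-type AWC can stay flat after a brief odor pulse when straight from food. This varies between labs, so first check wild type at 0, 30 and 60 minutes off food.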